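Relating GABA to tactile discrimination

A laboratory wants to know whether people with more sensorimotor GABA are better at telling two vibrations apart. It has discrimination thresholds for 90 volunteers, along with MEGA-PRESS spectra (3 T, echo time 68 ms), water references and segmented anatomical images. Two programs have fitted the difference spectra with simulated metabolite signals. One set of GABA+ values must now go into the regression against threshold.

Before regressing, plot each program's mean GABA component over the mean spectrum. Macromolecules contribute roughly half the 3.0 ppm peak. When the basis lacks them, GABA may widen to cover both them and a separate feature at 3.2 ppm. The residual then looks excellent, while the individual differences needed for the regression are probably blurred. Take the fit that excludes 3.2 ppm and keeps its baseline flat, even if it leaves residual peaks. As an indirect check, rank-correlate water-referenced, tissue-uncorrected GABA+ with grey matter fraction. Grey matter is richer in GABA, so distrust a clearly weaker correlation.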